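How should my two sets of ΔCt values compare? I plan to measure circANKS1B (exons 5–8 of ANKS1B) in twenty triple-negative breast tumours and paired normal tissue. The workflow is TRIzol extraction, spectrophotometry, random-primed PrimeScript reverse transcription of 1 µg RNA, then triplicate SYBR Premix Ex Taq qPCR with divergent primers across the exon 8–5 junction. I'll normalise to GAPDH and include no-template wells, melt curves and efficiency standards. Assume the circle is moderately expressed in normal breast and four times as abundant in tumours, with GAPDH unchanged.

Let's start with what becomes template. TRIzol recovers circular RNA, and random primers copy it without needing a poly(A) tail. Our divergent primers face each other across the exon 8–5 junction, but point away from each other on ordinary linear ANKS1B cDNA, so the product should track the circle.

We have no DNase step listed, so could carried-over genomic DNA pass for circle? On the normal gene, the primers also point apart and cannot amplify exponentially. We would need mispriming or a rearrangement bringing the sites close together in the right orientation. Mispriming is generally inefficient and would usually give a different melt peak. Even a tandem duplication of exons 5–8 would normally leave far too much intron between the primers for a short qPCR extension. To distort a fourfold difference, such products would have to rival a moderately expressed cDNA target, which is unlikely from residual DNA. Genomic GAPDH sequences should likewise contribute little beside its abundant cDNA.

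Now we do the arithmetic, defining ΔCt as the circle's Ct minus GAPDH's Ct. With near-perfect doubling, four times as much template crosses threshold two cycles earlier, while GAPDH stays put. At 90% efficiency, the shift would be about 2.2 cycles, and our standards will tell us which figure applies.

We should therefore see tumour ΔCt values about two cycles lower than those of the paired normal tissue, with individual pairs scattered around that difference. That gives a mean ΔΔCt near −2, corresponding to fourfold more circANKS1B in the tumours.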